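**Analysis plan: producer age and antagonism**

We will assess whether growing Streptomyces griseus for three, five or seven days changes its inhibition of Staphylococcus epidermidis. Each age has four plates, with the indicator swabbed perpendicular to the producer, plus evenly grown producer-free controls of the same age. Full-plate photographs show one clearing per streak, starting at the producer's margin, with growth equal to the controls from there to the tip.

The outcome will be the conventional gap, measured in millimeters from the producer's margin to the first indicator growth. This measure understates activity when bacteria grow near a producer but are suppressed farther out, in which case every affected segment must be measured. Our photographs show normal growth everywhere beyond the first clearing, so the gap captures all visible inhibition.

We will therefore calculate one mean gap per plate, plot these values against producer age, and report each age's mean and standard deviation. No additional segment scoring is needed.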